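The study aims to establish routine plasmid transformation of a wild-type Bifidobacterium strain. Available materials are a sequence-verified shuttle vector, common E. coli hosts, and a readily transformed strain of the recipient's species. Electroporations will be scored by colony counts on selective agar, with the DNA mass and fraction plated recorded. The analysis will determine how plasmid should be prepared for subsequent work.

Plasmid from dam⁻ dcm⁻ E. coli will be the reference and default. The related strain will not be presumed protective, because mismatched methylation can reduce transformation below that of unmethylated DNA. Since this penalty is poorly characterized, equal masses from each source will be tested in triplicate in one batch of the intended recipient, alongside no-DNA controls. Efficiency will equal colonies divided by the product of micrograms and fraction plated. The relative will be adopted only if it exceeds the reference. A restriction-deficient recipient derivative retaining its methylation will be preferred if one becomes available.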